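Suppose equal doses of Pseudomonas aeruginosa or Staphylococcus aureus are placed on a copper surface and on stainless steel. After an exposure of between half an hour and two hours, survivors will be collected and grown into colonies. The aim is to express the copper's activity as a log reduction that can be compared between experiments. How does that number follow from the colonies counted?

A colony appears only when a surviving cell is collected, stays viable through handling, and grows. After scaling for dilution, a count is therefore C = N × f, where N is the number of survivors and f is the fraction that become colonies.

1. Write out the reduction against steel:

R = log10(C_steel/C_copper) = log10(N_steel/N_copper) + log10(f_steel/f_copper).

The first term is the killing. The second depends on sampling, and vanishes only if recovery is equal on both metals.

2. Compare pressing Petrifilm with swabbing, eluting and plating. On identically treated areas, N is the same. On steel at high counts the methods nearly agree, so the steel terms cancel:

R_swab − R_film ≈ log10(C_copper,film/C_copper,swab).

3. Insert what is known. For some strains of both species, that copper ratio is typically several hundred, with its direction surer than its size. The reductions then differ by two to three logs. Validation on steel cannot reveal this, because the remaining expression contains only copper counts.

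4. Ask whether the difference can be subtracted. That would require a stable ratio, yet on one product it can rise from a few-fold to beyond ten thousand-fold within half an hour. No fixed conversion works. The counts also give only the product of N and f, so they do not show which method is nearer the truth.

5. Build the design accordingly. Use a single method within each comparison. To measure dependence on method, spread 100 µL of inoculum on separate 20 cm² areas of copper and steel, sample both ways at matched times, and calculate each R from its own steel control.

6. Handle empty plates as below detection. With a detection limit L, report R > log10(C_steel/L).

For the proposed experiment, fix the sampling method beforehand, state it with each R, and compare that value only with reductions obtained the same way.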